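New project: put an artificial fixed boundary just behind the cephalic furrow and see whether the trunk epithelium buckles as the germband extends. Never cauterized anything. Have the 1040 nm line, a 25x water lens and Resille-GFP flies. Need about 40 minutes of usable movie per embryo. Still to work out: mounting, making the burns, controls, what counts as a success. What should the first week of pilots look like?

Spend the week finding a burn that holds for 40 minutes, and treat any buckling as a bonus. The doses below are starting points, assuming your 1040 nm line is femtosecond pulsed.

1. On Monday, get the mounting right. Dechorionate in 50% household bleach for about 2 minutes, rinse, and pick embryos in late cellularization. Stick them side down to a coverslip with heptane glue and cover with halocarbon oil, imaging through the glass, or use PBS for a dipping lens. Confirm that unburned embryos extend normally.
2. On Tuesday, find the dose. Focus where the apical surface meets the vitelline membrane, because burns just 2 to 5 µm deeper tend to hold at first and then detach, which can look like success in a short pilot. Scan 50 µm lines for about half a second, with detectors protected. Try 50, 100, 150 and 200 mW at the sample, three embryos each. Look for a thin autofluorescent scar. Bleaching alone is too little, and lasting bubbles or leakage are too much.
3. On Wednesday, build the boundary. As soon as the cephalic furrow appears, burn a dorsoventral line three or four cells behind it. Work in short segments and refocus for each, because the egg curves out of focus. Take stacks 40 to 50 µm deep at 2 µm steps every minute for 45 minutes.
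4. On Thursday, run about five embryos each with a full line, no burn, and a weaker burn that marks without anchoring, as a check on injury effects. Keep temperature constant and avoid compression, which can alter folding.
5. On Friday, score the anchors first, then look for folds in resliced side views, using only frames before any release.

I'd call the week a success if most burns stay within one cell diameter of their starting point on the vitelline membrane for the full 40 minutes, with no tearing and with the posterior midgut still invaginating. Count buckling only when the sheet bends inward away from the scar, where controls stay flat, and beware the normal dorsal transverse folds.

If anchors slip, correct the focal depth first, then add a second pass if needed. If tissue flows around them, lengthen the line before concluding that it doesn't buckle.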